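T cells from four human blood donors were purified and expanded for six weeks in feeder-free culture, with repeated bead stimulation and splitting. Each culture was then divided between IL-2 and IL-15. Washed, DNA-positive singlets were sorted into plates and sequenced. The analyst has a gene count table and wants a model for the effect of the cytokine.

Start by writing a well's RNA as the sorted cell's RNA plus that of any passenger. In fresh blood preparations, passengers can be red cells, which a DNA gate misses. Their globin consumes reads unevenly across wells, which justifies a covariate.

Here, six weeks of expansion and splitting have diluted away the original red cells, and T cells produce no replacements. The red-cell term therefore vanishes, leaving the ordinary model. Apply routine quality filters, sum counts per donor and cytokine, and fit log(expected count) = log(library size) + donor + cytokine.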